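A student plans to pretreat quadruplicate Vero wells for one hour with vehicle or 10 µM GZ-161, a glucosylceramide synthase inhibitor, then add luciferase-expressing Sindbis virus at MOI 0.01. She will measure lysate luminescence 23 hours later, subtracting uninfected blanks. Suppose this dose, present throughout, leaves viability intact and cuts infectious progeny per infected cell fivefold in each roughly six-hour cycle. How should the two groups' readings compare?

At an MOI of 0.01, only about 1% of cells are infected initially. Luminescence at 23 hours reflects how many cells have become infected and how long they have been expressing the reporter. There is time for roughly three to four cycles, so most of the signal comes from cells infected by progeny virus.

The first infected cells may glow equally in both groups, but the treated ones release a fifth as much infectious virus. Fewer cells are infected in the next round, and the disadvantage compounds while uninfected cells remain plentiful. Two or three rounds of unrestricted spread would give a rough gap of 25- to 125-fold. The observed gap may be considerably smaller, because Sindbis spreads quickly in Vero cells, and treated wells begin catching up once the controls run out of fresh cells.

Could the drug dim the signal by acting on luciferase or its expression instead? That would matter if a lower reading were the only evidence of antiviral activity, but here the reduction in infectious progeny is given. Any reporter inhibition would push the reading further in the same direction. Erasing the difference would require the drug to boost light output substantially, and there is no particular reason to expect that from a glucosylceramide synthase inhibitor. Viability is intact, so drug-induced cell loss does not contribute either.

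The GZ-161 wells should therefore give clearly lower blank-subtracted luminescence than the vehicle wells, reflecting slower viral spread. A reduction of severalfold to tens of fold is a reasonable rough expectation, with the exact size depending on how early the control infection saturates.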